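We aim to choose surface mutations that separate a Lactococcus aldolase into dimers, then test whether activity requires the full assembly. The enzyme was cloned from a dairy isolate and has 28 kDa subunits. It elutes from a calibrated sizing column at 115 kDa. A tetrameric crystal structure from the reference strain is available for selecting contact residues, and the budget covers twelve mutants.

Most people would accept the tetramer and start mutating its interfaces. Yet a compact or dissociating hexamer can elute at that position, and its contacts could differ. Before ordering mutants, we will align the isolate's sequence with the crystallised one and run gels with and without reductant, because one cysteine can redirect assembly. We will then measure masses by native mass spectrometry and mass photometry at several concentrations, adding a DTT comparison if linked dimers appear. We will use the crystal's interfaces only if our variant proves tetrameric under conditions close to the assay's.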